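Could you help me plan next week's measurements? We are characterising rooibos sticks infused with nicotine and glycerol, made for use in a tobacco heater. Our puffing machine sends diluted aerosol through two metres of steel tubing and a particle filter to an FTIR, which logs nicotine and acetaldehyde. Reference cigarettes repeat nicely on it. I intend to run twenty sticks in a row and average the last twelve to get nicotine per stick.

Split those twenty sticks into short runs, and base the yield on the opening sticks of each. With heated tobacco, condensate collecting in tubing and filters can apparently absorb nicotine and release it slowly, so successive peaks come smaller and later. Your last twelve could agree well and all be low. Repeatable cigarettes do not exclude this. The evidence is thin and may not extend to rooibos, so begin with a pilot.

1. Shorten and clean the tubing, fit a new filter, and record at least ten sticks.
2. Calculate each yield as Y = Q × ∫(C − background) dt, including the tail. Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure.
3. Plot yield and nicotine's peak delay behind acetaldehyde against stick number.
4. Keep sticks from the first until just before delay grows or yield falls, perhaps three or four. If timing and recovery hold throughout, longer runs are fine.
5. Repeat with cleaning between runs, and report the mean and spread of the run averages.

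Confirm that cleaning restores the original peak, and check the yield against pad collection with chromatography.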